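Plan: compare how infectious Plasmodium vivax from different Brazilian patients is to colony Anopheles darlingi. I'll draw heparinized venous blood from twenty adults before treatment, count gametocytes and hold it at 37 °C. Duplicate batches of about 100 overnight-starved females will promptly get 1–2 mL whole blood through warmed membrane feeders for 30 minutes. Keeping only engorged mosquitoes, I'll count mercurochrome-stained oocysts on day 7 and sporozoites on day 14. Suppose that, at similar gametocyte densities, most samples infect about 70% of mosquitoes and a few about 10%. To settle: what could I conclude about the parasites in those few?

Let's start with what goes into the feeder. Membrane feeding works as a comparison of parasites in its standardized form, where cultured P. falciparum gametocytes are suspended in non-immune serum, so the surroundings are the same for every line. Our P. vivax comes straight from patients, and each isolate arrives in its own donor's plasma, roughly half the meal. We have changed parasite and host together.

Could that plasma take us from 70% to 10%? When gametes emerge in the midgut, they meet the antibodies and complement swallowed with them, which can prevent fertilization. Inflammatory factors during a fever paroxysm can also inactivate gametocytes that still look normal on a smear. We would need a reduction in oocysts of roughly tenfold or more, and naturally acquired blocking activity can be that strong in a minority of vivax patients. A few poor infectors among twenty is just what it could produce. Duplicate feeds share the plasma, and sporozoites descend from the oocysts, so neither helps us separate the causes.

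We might also worry about cooling triggering gamete formation too early, but prompt feeding at 37 °C makes that unlikely. Selecting engorged females largely deals with poor feeding, and chance cannot explain this gap in batches of this size.

So we could conclude that those patients' blood transmits poorly, but not that their parasites are intrinsically less infectious. To distinguish these, we should split each fresh sample, keep everything at 37 °C, and feed washed cells at matched haematocrit in either their own plasma or one pool of malaria-naive AB serum, alongside whole blood. Recovery in naive serum implicates plasma, which we can confirm by adding it to a good infector's cells, with compatible blood groups. Persistently low infection would point towards the gametocytes, although their maturity, sex ratio or earlier damage in the patient could still explain it without any strain difference.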